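Wheat deletion lines are meant to tell you where a marker lies. If a line lacking a chromosome's end still has the marker, you place it nearer the centromere. But a line can retain a scrap of the tip, too small to see, and every marker on that scrap gets misplaced.

Fly geneticists, asking whether a mother's mutation harms her embryos, compare her with the inbred parent stock. That stock may itself hatch badly, apparently through very early arrest, so real harm goes unnoticed. In both fields, a trusted stock has a peculiarity of its own, and repetition faithfully reproduces the error.

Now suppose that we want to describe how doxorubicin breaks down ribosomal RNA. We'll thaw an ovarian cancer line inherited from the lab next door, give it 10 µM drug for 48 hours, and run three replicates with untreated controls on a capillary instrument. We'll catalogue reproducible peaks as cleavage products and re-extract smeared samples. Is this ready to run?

Notice that everything rests on one inherited stock being ordinary. Anything that came with it will be read as part of the response, and three replicates will no more expose it than three DNA preparations from that wheat line.

What a cell line can bring is Mycoplasma, and you couldn't guess its effect from first principles. Clean cells given chemotherapy typically yield broad fragments between the 28S and 18S peaks and below 18S. Infection can replace these with a few sharp bands, while untreated RNA stays intact. Our plan could therefore catalogue the infection and throw away the drug's own signature.

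So amend it. Test the cultures we actually use for Mycoplasma by PCR, and attach no mechanism to sharp bands until the answer is in. If it's positive, repeat with clean cells or, since this defect is curable, with cured and retested ones. Keep the smears, and add a series spanning 1–10 µM and 24–72 hours to see whether they grow with exposure. Pursue specific cleavage only if the bands persist in uninfected cells.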